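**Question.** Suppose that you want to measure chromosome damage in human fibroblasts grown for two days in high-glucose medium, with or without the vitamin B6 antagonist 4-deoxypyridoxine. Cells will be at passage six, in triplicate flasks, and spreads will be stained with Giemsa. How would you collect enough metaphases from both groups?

**Model answer.** Collecting metaphases requires a drug response from cells whose metabolism has been deliberately altered. Whenever a treatment changes sensitivity to a preparative step, equal doses can have unequal effects. Here the antagonist might weaken arrest, leaving the treated flasks short of spreads and wrongly suggesting that they divide less.

This is only a suspicion, drawn from flies. In pyridoxal kinase mutant brains given 1% glucose, about 40% of mitotic cells retain spindles in colchicine. Tyrosine roughly halves this without detectably altering breakage.

I would pilot a standard colchicine arrest, staining both groups for tubulin and looking for anaphases. If spindles survive, I would test 1.7 mM tyrosine throughout, comparing spindles and breakage with and without it before adopting it for both groups. I would keep pyridoxal phosphate for rescue controls, because in flies it suppresses the damage itself.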